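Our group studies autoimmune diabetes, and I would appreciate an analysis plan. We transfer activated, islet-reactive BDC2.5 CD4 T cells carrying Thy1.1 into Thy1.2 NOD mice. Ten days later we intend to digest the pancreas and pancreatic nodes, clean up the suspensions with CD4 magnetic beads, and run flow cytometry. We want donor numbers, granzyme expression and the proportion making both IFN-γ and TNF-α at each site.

Leave out the CD4 beads, because no later analysis can recover cells lost at that step. In mouse tumours, activated donors can give rise to many CD4-negative cells that are more cytotoxic and less often make both cytokines. Your cells also face persistent antigen. The evidence comes from a single tumour specificity and may not carry over to islets, but selecting on CD4 would prevent you from finding out.

Begin by documenting purity and CD4 staining before injection. Reserve some age-matched mice that receive no cells.

At harvest, define donors as all live Thy1.1-positive singlets, with those mice providing the background. Next, use unstimulated cells to find f, the share of donors lacking CD4, separately for pancreas and node. Stimulated wells are unsuitable for this because stimulation can reduce CD4.

Give numbers, granzymes and peptide-induced cytokines for the whole donor pool, followed by each subset. Total donors equal the CD4-positive count divided by (1 − f). Any overall frequency equals (1 − f) times the frequency in positive cells plus f times the frequency in negative cells.

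If negative cells appear, verify that they have TCRβ, respond to the cognate peptide and carry no CD8, B-cell, NK, myeloid or erythroid markers. Staining permeabilised cells for CD4 will test whether it has simply moved inside.

Should you want to claim killing, incubate each sorted subset for 16 hours at ten effectors per target. Use equal numbers of distinctly labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Calculate 100 × (1 − R/R₀) from the surviving cognate-to-irrelevant ratios with effectors (R) and without them (R₀).

A negligible f would mean that CD4 gating changes little at that site and time. A large one would not by itself prove conversion or a role in disease.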